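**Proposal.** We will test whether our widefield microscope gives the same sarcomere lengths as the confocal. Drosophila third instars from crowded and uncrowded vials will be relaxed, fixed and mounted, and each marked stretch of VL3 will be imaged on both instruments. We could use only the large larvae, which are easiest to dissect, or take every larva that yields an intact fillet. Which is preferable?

**Review.** Mixed sizes can be troublesome, because a measure that rises with size favours whichever group has the bigger members. In larvae, this can make a small genotype appear to have defective sarcomeres. Published experience is mixed, so genotype studies should check the trend and compare the same muscle within one fibre-length window, such as 400–500 µm. Tubby can also shorten sarcomeres, and low activity can lengthen them.

All of those biases require different animals on the two sides of the comparison. Here both sides contain the very same fixed sarcomeres, so whatever growth has done to them cancels in each pair.

Restricting the larvae would only waste material. Take every intact fillet, calculate the difference between instruments for each stretch, and summarise those differences by larva.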